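Clodronate liposomes are injected into a mouse's abdomen to remove the local macrophages and reveal what they do. I learn that the liposomes also drain into blood, and that even a small dose kills most liver macrophages. An outcome attributed to the cavity's cells may belong partly to the liver's.

Aminooxyacetate is supposed to stop bacteria producing hydrogen sulfide, yet it can make cultures release more, probably because it also inhibits related enzymes that use sulfide up. One agent strays by anatomy and the other apparently by chemistry, but either way the readout sums everything that was hit.

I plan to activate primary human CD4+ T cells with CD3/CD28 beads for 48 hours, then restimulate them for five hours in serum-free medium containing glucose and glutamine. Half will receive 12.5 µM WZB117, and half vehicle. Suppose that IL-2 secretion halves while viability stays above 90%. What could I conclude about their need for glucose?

I would be inferring a pathway's role from a single agent at a single modest dose. Glucose import matches the cavity macrophages, and respiration could be my liver, affected even when the dose is small. The sulfide consumers work against the measured output, whereas respiration plausibly helps mine, so I'd risk overestimating glucose dependence. Good viability would only tell me that the cells hadn't died.

I could say that IL-2 is sensitive to WZB117, and no more. In such cells, oxygen consumption can drop from 1 µM, probably through another target, while complete glycolytic block needs roughly 100 µM. Not every lab agrees, and the consequence for cytokines is untested.

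To check, I'll titrate from 1 to 100 µM, reading oxygen consumption for 25 minutes without glucose, then acidification with 1 g/L glucose. If respiration falls, I'll match that fall with a respiratory inhibitor and see whether IL-2 drops too. There may well be no dose that blocks glycolysis and spares respiration. In that event, my claim will have to rest on removing glucose and restoring it.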